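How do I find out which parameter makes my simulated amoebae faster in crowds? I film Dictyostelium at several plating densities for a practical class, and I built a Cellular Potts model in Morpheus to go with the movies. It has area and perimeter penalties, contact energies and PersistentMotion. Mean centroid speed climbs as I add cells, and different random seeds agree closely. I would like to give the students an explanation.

Most people would start by sweeping the contact energies, but that could mean tuning an artefact. Nothing in your model guarantees that a cell's pixels stay joined. Propelled cells can break up and slip through neighbours that ought to stop them, inflating speed in crowds with every seed.

Replay a crowded run with one colour per cell. Count each cell's connected components, joining pieces across periodic edges, and plot the fraction of split cells against density. Then add ConnectivityConstraint and rerun every density with everything else untouched. This comparison matters most, because the rising curve can become a falling one.

The constraint rejects moves, so check that a lone amoeba still crawls realistically, and recalibrate if needed. Try several plausible propulsion strengths and contact energies too, since the affected range is not established.

If the rise vanishes with the fragments, teach it as a simulation artefact. Be especially wary if directional persistence never rose alongside speed. If intact cells still accelerate, remove ingredients one at a time to find the cause.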